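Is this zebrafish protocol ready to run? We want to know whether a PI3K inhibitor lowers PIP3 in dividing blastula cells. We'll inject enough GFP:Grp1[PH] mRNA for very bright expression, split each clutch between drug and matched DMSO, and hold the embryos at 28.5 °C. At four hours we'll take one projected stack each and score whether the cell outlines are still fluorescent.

Best answer: Solvent effects are the usual objection, and your matched DMSO siblings deal with those.

What the protocol takes on trust is that outlines go dark when the lipid goes away. An overexpressed binding domain may find second-choice partners in the same membrane, so a yes-or-no score can stay at "yes" through a real decline.

Fly embryos give grounds for caution. With the upstream receptor Torso gone, this sensor still lights their poles and can cover more territory. Other lipids are a possible, untested cause. I can't say that fish behave alike, but if they do, you would dismiss an effective inhibitor.

I'd revise it first. The fly decrease is found by comparing membrane with cytoplasm in individual pole buds, and seems to depend on timing, being visible at cycle 10 metaphase yet undetectable 150 seconds earlier. Co-inject a histone marker, take stacks about every 30 seconds, and calculate that ratio for each cell from raw, unprojected images, leaving out the nucleus. Line cells up by their own metaphase and average within each embryo. Use a separate pilot to select your test time, and repeat it with less mRNA to check whether persistent outlines depend on sensor dose.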